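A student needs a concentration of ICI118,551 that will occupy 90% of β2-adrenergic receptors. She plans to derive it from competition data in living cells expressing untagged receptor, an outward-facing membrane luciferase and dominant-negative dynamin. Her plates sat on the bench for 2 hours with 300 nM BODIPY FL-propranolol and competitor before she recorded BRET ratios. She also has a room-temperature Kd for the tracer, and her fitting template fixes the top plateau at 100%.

**1. What should she check before calculating a dose?**

She should subtract the tracer-free ratio, normalize to tracer alone and look for low doses reproducibly exceeding 100%. ICI118,551 produces such a hump under her conditions. Fixing the plateau conceals it and passes an unreliable IC50 into the dose calculation.

**2. Why does the dynamin mutant not protect her, and what will?**

BRET reflects the density of surface receptors as well as their occupancy. The mutant blocks endocytosis, but receptors can still arrive. The inverse agonist may encourage their arrival, although that explanation is untested. She should repeat the experiment with the 2-hour incubation on ice, which restores a normal curve, and read promptly after adding substrate.

**3. How does she get from the new curve to her dose?**

She fits the monotonic decline to a one-site model and confirms that longer incubation leaves the IC50 unchanged. With Kd remeasured on ice, Ki = IC50/(1 + 300 nM/Kd). Without competing ligand, 90% occupancy requires a free concentration of 9 × Ki. This estimate applies in the cold, since affinity can change with temperature.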